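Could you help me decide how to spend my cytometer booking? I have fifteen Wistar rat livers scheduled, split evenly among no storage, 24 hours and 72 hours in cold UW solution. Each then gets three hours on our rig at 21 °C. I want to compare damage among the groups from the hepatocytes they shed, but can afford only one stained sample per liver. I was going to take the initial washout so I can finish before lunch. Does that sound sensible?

Book the afternoon, and use your one sample on the reservoir at the end of the run. Severely damaged livers release intact hepatocytes late, so the initial washout could make your 72-hour group look several times better than your 24-hour group. The reservoir gathers cells throughout recirculation and captures that delayed release.

1. Run the first 100 ml into a separate bottle, then circulate about 400 ml for the full three hours. Keep pressure limits alike for all fifteen livers.
2. Mix the reservoir and collect it before rinsing anything through.
3. Centrifuge at 200 g and stain within an hour.
4. Among whole nucleated cells, find the percentage that carry ASGR1 but neither CD45 nor SE1. These are your presumed hepatocytes. Record absolute numbers as well, because the total falls with injury.

This readout has had little validation, so confirm that higher percentages go with higher aspartate aminotransferase, less bile and lower oxygen uptake. Expect considerable scatter between livers, and draw conclusions about groups only.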